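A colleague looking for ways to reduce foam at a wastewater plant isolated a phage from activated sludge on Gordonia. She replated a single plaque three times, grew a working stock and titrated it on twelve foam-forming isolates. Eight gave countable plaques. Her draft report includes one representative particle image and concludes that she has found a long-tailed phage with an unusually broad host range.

The plating supports a narrower conclusion: this stock forms plaques on eight isolates, and its purity is unconfirmed. Unrelated phages can stay together through three replatings, and their combined hosts then look like one broad range. Nobody can exclude that from one selected image, and its frequency is not well established.

The priority is to sequence the working stock and assemble it de novo. She should examine all well-covered contigs, check doubtful joins against the reads and look for mixed bases. She should also measure capsids and whole tails on many intact particles, plotting the values to reveal separate groups.

Should two genomes and two groups emerge, the longer tape measure gene probably belongs with the longer tail, and the gene and tail length ratios should roughly agree. That tentative assignment is useful only if the tails differ well beyond the scatter.

Finally, she should run genome-specific PCR on plaques from all eight isolates, alongside uninfected lawns. A mixture calls for separation on different hosts, verification and retesting. A single genome and particle type, with matching plaques throughout, would support her conclusion.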